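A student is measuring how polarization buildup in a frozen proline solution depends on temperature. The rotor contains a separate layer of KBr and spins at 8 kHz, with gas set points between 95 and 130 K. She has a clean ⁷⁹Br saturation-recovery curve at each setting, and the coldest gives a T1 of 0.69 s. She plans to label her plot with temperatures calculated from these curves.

**1. When would these curves be too weak a basis for a temperature axis?**

The risk arises near room temperature, where T1 varies by just 0.5% per kelvin and spinning can heat the rotor beyond the calibrated 20–296 K interval. There, T1 may miss the KBr shift temperature by around 10 K and overstate a span by half. Findings differ between setups, so one checks by measuring both against something independent, such as methanol.

**2. Does that concern apply to her series?**

No. Her gas is at 95–130 K, so even with frictional heating she is well inside the calibration. Near 100 K, T1 changes by over 2% per kelvin, and a 2% error costs less than 1 K. Relaxation is usually the better KBr thermometer in this regime, and methanol would be frozen.

**3. How should she obtain her labels?**

She should proceed as planned, solving T1 = 0.0145 + 5330/T² + 1.42×10⁷/T⁴ + 2.48×10⁹/T⁶ numerically with T1 in seconds. Her 0.69 s corresponds to about 100 K. She converts the other values likewise and names the thermometer in her caption.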